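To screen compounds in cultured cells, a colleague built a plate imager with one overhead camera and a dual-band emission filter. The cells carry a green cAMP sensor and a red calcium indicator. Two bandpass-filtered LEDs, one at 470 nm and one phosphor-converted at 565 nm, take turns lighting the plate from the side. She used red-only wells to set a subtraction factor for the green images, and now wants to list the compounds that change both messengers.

The phosphor-converted LED reaches the plate through only a bandpass, with no dichroic to discard stray wavelengths. Such LEDs also emit around 425 nm, which may lie outside the filter's blocking range. That light can excite the cAMP sensor, whose fluorescence crosses the dual-band filter and is counted as calcium. A compound affecting only cAMP could then appear to affect both messengers. Red-only wells cannot expose this, because they contain no green sensor.

She should mount a 450-nm longpass in front of the 565-nm LED and photograph green-only wells under that LED, with the new filter in and out. If brightness falls further than the filter's ordinary loss explains, violet light was getting through, and the affected plates need rerunning with the longpass in place. How much the hit list would change is uncertain, since many sensors respond weakly under violet excitation. Even steady green fluorescence, however, raises the red baseline and shrinks ΔF/F.

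Her subtraction remains useful, because blue light directly excites red indicators. It should be applied to intensities once the red images are clean.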